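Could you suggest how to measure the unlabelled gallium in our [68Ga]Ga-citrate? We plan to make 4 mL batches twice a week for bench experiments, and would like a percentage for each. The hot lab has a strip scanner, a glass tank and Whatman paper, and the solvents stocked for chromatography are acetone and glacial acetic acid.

A strip identifies things only by distance travelled, so it overstates purity whenever an impurity keeps pace with the product. Similarly, two bacterial viruses alike in density and shape can pass for one in a gradient and under the microscope.

On paper in aqueous acetate, some free gallium can indeed join the citrate at Rf 0.95, although labs disagree, and users of that buffer should check with generator eluate. But your solvents make a different mobile phase, in which paper separates the two.

Use ordinary paper chromatography. Mix acetone and glacial acetic acid 3:1, spot a few microlitres and develop for 8–10 cm. Expect free gallium near Rf 0.3 and product at the front, and report the slow peak's share of total counts, corrected for background and decay.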